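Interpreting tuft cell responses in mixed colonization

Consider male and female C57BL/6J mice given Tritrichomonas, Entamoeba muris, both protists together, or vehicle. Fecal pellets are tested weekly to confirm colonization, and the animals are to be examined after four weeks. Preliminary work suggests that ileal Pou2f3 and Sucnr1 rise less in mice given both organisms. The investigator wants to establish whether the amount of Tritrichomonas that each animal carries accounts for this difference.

The deciding measurement is Tritrichomonas burden in cecal contents, which tracks ileal tuft transcripts. Fecal copies can remain steady while cecal burden falls, perhaps because shedding underrepresents mucus-associated protists. Pellets are suited to confirming colonization and detecting large declines. Ileal contents give unreliable qPCR, and cecal succinate can remain high despite a weaker response, even in clarified supernatant.

1. Collect cecal contents, feces and distal ileum from every mouse in all four groups.
2. Extract DNA from about 150 mg of contents or feces. Bead-beat, heat at 95°C for five minutes, and bead-beat again.
3. Quantify each protist by ribosomal DNA qPCR against purified amplicon diluted downward from 10⁷ copies. For the standard, copies/µL = (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). Report copies, because genome content per organism varies with life stage.
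4. Plot individual tuft transcript levels against cecal burden and, separately, against fecal burden.
5. Fit expression against cecal burden, group and sex. A common line supports a burden explanation. A difference between groups at comparable burdens suggests a further mechanism.
6. Count DCLK1-stained cells along a whole distal intestinal roll. Analyze the sexes separately, since counts may rise mainly in females and gut length mainly in males.
7. Test host responsiveness by giving additional mice 100 mM succinate in drinking water for four weeks, with and without E. muris. Preserved hyperplasia argues against a complete block, although this high dose could conceal partial inhibition.

If the cecal data agree, conclude that the weaker response was associated with lower cecal burden. The supporting evidence is correlational and confined to one mouse strain, so the paired plots are an essential local check. Reduced ileal succinate, microbiota changes and active suppression remain possible. Genus-level qPCR also cannot separate succinate-secreting protists from nonsecreting species or pseudocysts.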